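A molecule can be plentiful in a cell and scarce at its site of action, and an assay will then understate what it can do.

Macrophages, for example, can make large amounts of the channel CALHM6, yet release no detectable ATP through it on calcium withdrawal. It probably waits on internal membranes until the cells are activated.

Calcium indicators can disappoint in cultured locust neurons, which pump several common dyes out or shut them in compartments away from the cytosol. The feeble responses resemble poor health. The mechanisms differ, but in neither case does supplying the molecule ensure access. Keep this in mind when booking our luminometer.

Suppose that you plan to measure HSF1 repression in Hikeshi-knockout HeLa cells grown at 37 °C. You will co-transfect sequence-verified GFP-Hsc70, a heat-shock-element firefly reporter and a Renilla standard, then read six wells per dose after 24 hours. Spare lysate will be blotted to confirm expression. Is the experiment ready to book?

These checks cover identity and amount, but the protein also has a barrier to cross, and will seem ineffective if it stays behind. As the channel needs the surface and the dye needs the cytosol, Hsc70 needs the nucleus, and Hikeshi normally takes it there. In this knockout, untargeted Hsc70 actually increases firefly output, which looks like HSF1 activation. It may be stabilizing the enzyme in the cytoplasm. Renilla cannot be trusted to correct for this, since its dependence on chaperones may differ.

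We would ask for a revision, because high expression does not repair defective import. Use Hsc70 with a classical nuclear localization signal, and titrate and image it together with untargeted and export-tagged controls. For each dose, add parallel wells expressing the same firefly variant constitutively, and divide by their signal. Save RNA as well, and report repression only if HSPA1A, DNAJB1 and HSPH1 follow the light downward.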